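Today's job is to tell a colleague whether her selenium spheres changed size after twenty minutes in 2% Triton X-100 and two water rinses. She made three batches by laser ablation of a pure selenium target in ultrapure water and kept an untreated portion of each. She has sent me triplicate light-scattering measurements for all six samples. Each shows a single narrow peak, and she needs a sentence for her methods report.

I would hesitate if bacteria had made these. Triton strips less of their lipid-rich cap than boiling 10% SDS yet can aggregate them more, while SDS inexplicably gives anything from steady size to stepwise growth, even within one strain. With reports mixed across labs, I would check composition and aggregation separately myself.

Her spheres came from pure selenium and water, however, so there is no bacterial cap to disturb or assay. I will average the replicate readings, calculate treated minus untreated diameter for each batch, and send the mean change with its confidence interval.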